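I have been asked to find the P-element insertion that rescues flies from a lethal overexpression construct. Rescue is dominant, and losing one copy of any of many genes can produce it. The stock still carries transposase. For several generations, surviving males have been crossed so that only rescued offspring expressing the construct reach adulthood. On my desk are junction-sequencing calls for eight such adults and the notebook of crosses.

I should shortlist every insertion found in at least seven of the eight flies. Elements are still jumping, many targets give rescue, and each generation kills the flies without it. An adult could easily owe its life to a new hit, so requiring eight matches risks throwing away the original.

I do not know how often this happens. Taking 4% provisionally, the chance that all eight carry the original is 0.96^8, or 72%. Permitting one exception adds 8 × 0.04 × 0.96^7, bringing retention to 96%. I will recalculate after running PCR on more survivors.

The notebook matters too, because several negative flies descended from one male may reflect a single jump. I will count that branch once, and keep seven-fly candidates even if an eight-fly candidate turns up.

For each exception, I will verify the absence and map rescue using living noncarriers from its branch. Rescue mapping elsewhere leaves my candidate intact, while rescue at the original position argues against it. Before naming a gene, I want linked insertions separated and an independent allele that also rescues.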